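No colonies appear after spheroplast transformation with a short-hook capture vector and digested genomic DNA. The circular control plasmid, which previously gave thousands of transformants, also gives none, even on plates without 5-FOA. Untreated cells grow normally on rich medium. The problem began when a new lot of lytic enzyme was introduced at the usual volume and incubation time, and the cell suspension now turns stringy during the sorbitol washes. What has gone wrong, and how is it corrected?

The new enzyme lot is almost certainly more active and is overdigesting the cells. The stringiness is DNA from burst spheroplasts, which explains why the control also fails.

Titrate the lot on mid-log cells at 30°C, trying one tenth, one quarter and half the usual dose. Every five minutes, dilute samples tenfold into 1 M sorbitol and into 2% SDS, and compare OD600. Stop when the sorbitol reading is three to five times the SDS reading, ideally at around 20 minutes. Wash promptly, spin at 300 to 600 × g and resuspend with wide-bore tips.

If even lightly digested cells burst, remake the sorbitol solutions and check for protease in the enzyme by comparing another lot. Confirm that the control gives thousands of colonies again before using more genomic DNA.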